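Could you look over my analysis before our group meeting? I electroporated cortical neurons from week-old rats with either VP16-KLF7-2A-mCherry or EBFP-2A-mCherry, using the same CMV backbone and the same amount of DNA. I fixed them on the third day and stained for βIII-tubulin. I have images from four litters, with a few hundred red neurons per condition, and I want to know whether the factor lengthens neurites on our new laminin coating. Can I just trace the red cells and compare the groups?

A hasty verdict would wrongly discard these images because a KLF sits upstream of 2A. That concern belongs to KLF6, which can lose most of its effect on neurite growth when expressed as KLF6-2A-mCherry. The evidence is limited, but for that gene you would use an untagged version and mark cells with a separate reporter, at one part reporter plasmid to four parts test plasmid.

Your insert is VP16-KLF7, which is known to work upstream of 2A-mCherry. Tolerance has to be judged for each protein, and a functionally validated construct needs no change. Go ahead as you proposed.

1. Hide the condition labels and apply one mCherry threshold to both groups.
2. Trace βIII-tubulin in at least 200 red neurons per condition.
3. Calculate a mean length for each condition within each litter.
4. Compare the four pairs of means, and report length as a percentage of the EBFP control with its uncertainty.

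You can read the outcome as the effect of VP16-KLF7 on your coating.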